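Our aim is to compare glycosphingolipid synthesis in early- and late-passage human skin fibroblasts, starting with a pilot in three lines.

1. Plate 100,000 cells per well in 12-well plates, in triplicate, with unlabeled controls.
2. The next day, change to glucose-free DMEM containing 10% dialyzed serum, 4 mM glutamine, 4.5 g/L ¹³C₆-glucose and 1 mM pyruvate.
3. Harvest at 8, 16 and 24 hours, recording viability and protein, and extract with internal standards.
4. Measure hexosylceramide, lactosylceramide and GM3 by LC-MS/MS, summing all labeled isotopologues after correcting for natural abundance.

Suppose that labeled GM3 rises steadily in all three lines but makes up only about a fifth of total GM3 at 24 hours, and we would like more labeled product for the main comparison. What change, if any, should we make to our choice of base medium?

The four fifths of GM3 that is unlabeled at 24 hours could be either old lipid or new lipid that escaped labeling, and only the second would give me a reason to change the medium. The extraction collects everything the cells contained before the switch, and fibroblasts hold a substantial GM3 pool that turns over slowly. A steady rise to a fifth in all three lines is about what I would expect as new molecules join that pool.

Could much new GM3 be going uncounted? The base contains no glucose and the serum is dialyzed, so little unlabeled glucose competes with the tracer. Glycogen and existing sugar nucleotides may delay labeling at first, but another base would not remove them. Running out of tracer is also implausible with 4.5 g/L and only 100,000 cells plated. Dialyzed serum can still supply unlabeled gangliosides, though it would do so in any base.

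DMEM does contain unlabeled serine and glycine, which makes a switch to MEM tempting, since serine supplies part of the sphingoid backbone. The added pyruvate and glutamine can likewise dilute the carbon going into fatty acids. But I have to follow that through to what is being counted. The glucose and galactose in GM3 come quite directly from medium glucose, and the outline sums all labeled isotopologues. A molecule built on entirely unlabeled or recycled ceramide therefore already counts once it gains a labeled sugar. Removing serine would mostly make those same molecules heavier, without making more of them.

It could even reduce the yield, because the cells would have to make their own serine. If late-passage cells did that less well, the medium would create a difference in the very pathway being compared. Removing pyruvate could also stress the two ages unequally, for similarly little gain.

I am fairly confident that the labeled share is limited by time and turnover, so I would keep the DMEM as specified. If the main comparison needs more labeled product, I would extend labeling to 48 hours, keeping the earlier harvests for estimating the rate.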